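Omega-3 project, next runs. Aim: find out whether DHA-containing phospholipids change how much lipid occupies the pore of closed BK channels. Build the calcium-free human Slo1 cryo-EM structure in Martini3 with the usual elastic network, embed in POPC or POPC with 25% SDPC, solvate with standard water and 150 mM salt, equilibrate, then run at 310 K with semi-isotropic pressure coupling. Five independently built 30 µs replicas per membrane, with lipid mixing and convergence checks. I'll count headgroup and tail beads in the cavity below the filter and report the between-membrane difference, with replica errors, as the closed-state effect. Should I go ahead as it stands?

Sampling is my usual worry, but five independent 30 µs replicas per membrane, with mixing and convergence checks, should reveal whether lipids exchange or simply get stuck. Composition also seems reasonable. At 25% SDPC there will be plenty of DHA near the channel, and keeping phosphatidylcholine throughout avoids confounding tails with headgroup charge. Martini blurs individual double bonds, although it should capture the broad contrast in chain flexibility.

The harder question is what I am calling closed. An elastic network works well for lipid binding on a protein's outer surface, where holding the experimental shape is mostly harmless. Here I am counting inside the gate. Calcium-free Slo1 has no tight bundle crossing, and its cavity remains fairly wide, with lateral openings to the membrane. Becoming nonconductive may involve further S6 relaxation, loss of cavity water, lipid entry or some combination. My network will hold the helices and openings near their starting geometry regardless.

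Water compounds this. Every lipid bead entering the cavity competes with solvent, and a standard Martini water bead represents four molecules without directional hydrogen bonds. I cannot assume it reproduces the cost of emptying a hydrophobic space about a nanometre across. Occupancy could therefore reflect the imposed opening and the water model, with all five replicas agreeing beautifully.

Would that error cancel between membranes? Some would, but flexible DHA and oleoyl chains need not respond equally to a constricted entrance. Occupancy also saturates, so a cavity artificially filled or emptied in both membranes could hide a real difference. This is a risk rather than a demonstrated failure, but it bears directly on my only reported quantity, and I am fairly convinced replica errors alone cannot support the claim.

I will use Martini to equilibrate the surrounding lipids, then backmap several snapshots per membrane for atomistic runs with an unrestrained pore, starting from both lipid-filled and lipid-free cavities. I will call the difference a closed-state effect only if it persists there while the pore remains nonconductive.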